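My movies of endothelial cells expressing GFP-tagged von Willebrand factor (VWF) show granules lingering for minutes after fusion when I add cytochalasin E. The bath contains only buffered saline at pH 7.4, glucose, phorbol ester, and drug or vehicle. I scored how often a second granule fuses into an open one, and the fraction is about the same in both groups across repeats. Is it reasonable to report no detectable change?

Movies like these arise because disrupting actin slows cargo expulsion, leaving granules open while neighbouring sites stay separate. A large rise in cumulative fusion appears when cargo is also trapped, for example by anti-VWF antibody in the medium, probably because membrane retrieval stalls. Your bath has no antibody and is at normal pH, so your comparison stands.

Report no detectable change, giving the drug-minus-vehicle difference in fractions and its confidence interval across independent repeats. Mention that live imaging gives lower estimates than electron microscopy, because emptied granules become invisible.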